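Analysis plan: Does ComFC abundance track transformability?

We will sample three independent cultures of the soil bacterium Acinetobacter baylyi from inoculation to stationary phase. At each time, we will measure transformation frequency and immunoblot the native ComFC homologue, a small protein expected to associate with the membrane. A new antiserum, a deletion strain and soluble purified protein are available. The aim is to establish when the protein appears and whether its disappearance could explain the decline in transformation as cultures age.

An immunoblot measures only the protein that remains detectable after sample preparation, and boiling in SDS can remove that signal even for a globular, membrane-associated protein that purifies without detergent. Faint bands could be lost altogether, making the protein seem to appear later and disappear earlier than it does. Normalization cannot repair this, because the reference protein may withstand heat. We will therefore settle sample treatment before analyzing the time course.

**Treatment comparison.** Wild-type cells at peak transformability and matched deletion cells will be sonicated on ice with protease inhibitors, so that lysis and protease control do not depend on heating. Each extract will receive reducing Laemmli buffer and be divided three ways: room temperature for 10–15 minutes, 37 °C for 10 minutes, and 95 °C for 5 minutes. Equal loads will be run promptly on one gel beside identically treated purified protein. These settings are conventional, and evidence that heat loss extends across homologues is lacking, so we will assume no outcome.

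**Decision rule.** A band will count as specific only if the deletion strain lacks it. Apparent size will not suffice, as unheated proteins may migrate abnormally. The treatment yielding the strongest specific band will be used for all time points, with boiling retained if it performs equally well. No study samples will be heated before this choice is made.

**Missing signals.** We will determine the detection limit by spiking purified protein into unboiled deletion extract. If all treatments are blank, we will also examine an unboiled membrane fraction. An overexpressed, tagged copy will not be substituted, because it would not report native timing.

**Main analysis.** Specific signals within the linear range will be normalized to total protein and plotted with transformation frequency over time for each culture. Blank lanes will be recorded as "not detected," with the limit stated. They will not be entered as zero or taken as proof that expression has stopped.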